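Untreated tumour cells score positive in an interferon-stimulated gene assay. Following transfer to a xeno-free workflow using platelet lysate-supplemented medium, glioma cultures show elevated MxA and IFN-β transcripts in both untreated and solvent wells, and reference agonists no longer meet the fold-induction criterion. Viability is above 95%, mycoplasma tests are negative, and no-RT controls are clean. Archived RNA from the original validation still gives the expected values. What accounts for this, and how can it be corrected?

The likeliest explanation is that the platelet lysate medium is inducing a real interferon response, raising the baseline and compressing fold induction. The archived RNA and clean controls argue against a qPCR fault or genomic DNA.

1. Lysate can activate IRF3 and STAT1 in glioblastoma cells and raise IFN-β and MxA, so even solvent wells are already stimulated. Signalling can persist at 2.5%, so do not rely on dilution. Return to the validated medium or, to stay xeno-free, validate defined serum-free medium with EGF and FGF2. Other lots are worth screening, but may behave similarly.
2. Another new component, such as heparin, a coating or recombinant supplement, may contribute or carry endotoxin. Replace these individually.
3. Adaptation may have caused replication stress or selected cells with constitutive cGAS-STING activity. Return to a vial never grown in lysate.

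To distinguish these, grow cells banked before the switch in the original medium with and without any added heparin, the new medium, and the new medium with a different lysate lot or none. Measure both transcripts at 6, 24 and 72 hours. In parallel, return affected cells to the original medium for two or three passages, extending this if needed since recovery time is uncertain. Induction that follows the lysate implicates it, while a persistently high baseline suggests a change in the cells.

Express all results relative to solvent wells in the original medium, because normalising each medium to its own control hides the shift. Unchanged agonist maxima would confirm a baseline problem. Keep the acceptance criterion, resume testing once the baseline is low and stable and agonists pass, and qualify future media and lots on both.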